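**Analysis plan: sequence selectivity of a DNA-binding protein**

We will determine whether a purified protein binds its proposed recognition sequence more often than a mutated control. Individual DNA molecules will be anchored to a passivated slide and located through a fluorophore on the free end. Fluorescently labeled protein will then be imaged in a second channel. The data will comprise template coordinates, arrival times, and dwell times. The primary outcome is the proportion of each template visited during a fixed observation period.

The primary analysis will use only templates whose fluorophore was physically removed before protein addition. A mapping dye can attract a protein's label, and DNA-free background regions cannot reveal this. With true bound fraction p and independent artifact fraction a, the observed fraction is p + (1 − p)a, which inflates the weaker template most and understates selectivity. Photobleaching is no substitute, because its products stay attached.

Each labeled primer will therefore carry a restriction site, unique in the template, about six bases from its 5′ end. We will map both templates in one field under minimal illumination, digest in darkness, wash, and realign on fiducial beads. Positions that still fluoresce will be excluded. Binding will be scored at the remaining stored coordinates, within a radius derived from measured offsets. Staining a spare chamber will verify DNA retention.

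Such attraction has been reported only qualitatively, for Atto633 with Atto565-Tris-NTA on one surface. We will test digested and undigested control DNA with labeled protein and label alone, and drop digestion if they agree.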